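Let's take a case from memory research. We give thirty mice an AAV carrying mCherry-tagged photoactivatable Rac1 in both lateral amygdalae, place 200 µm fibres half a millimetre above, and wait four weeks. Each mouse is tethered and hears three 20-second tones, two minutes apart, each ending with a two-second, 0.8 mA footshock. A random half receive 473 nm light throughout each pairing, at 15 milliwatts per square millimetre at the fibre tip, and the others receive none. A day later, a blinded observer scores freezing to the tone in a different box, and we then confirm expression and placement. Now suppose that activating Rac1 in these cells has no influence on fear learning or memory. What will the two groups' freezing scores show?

Both groups share the virus, surgery, tether and shocks, so with Rac1 activation having no influence, we are left with the light as the only systematic difference. Could it warm or disturb the amygdala enough to alter learning? A 200 µm fibre has a tip area of about 0.031 square millimetres, so we are delivering only about 0.5 milliwatts. We would expect warming of roughly a tenth of a degree near the tip, and less half a millimetre below, well within the brain's normal fluctuations. Heating becomes a practical concern with sustained powers of several milliwatts or more. Our three exposures last only about 20 seconds each, with ample cooling time between them, and the total dose is too small to make light damage plausible. We also test a day later with the light off.

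Three pairings at 0.8 mA should produce a strong tone memory that carries over to a different box. We therefore expect both groups to freeze robustly to the tone, with no difference beyond ordinary variation between mice.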